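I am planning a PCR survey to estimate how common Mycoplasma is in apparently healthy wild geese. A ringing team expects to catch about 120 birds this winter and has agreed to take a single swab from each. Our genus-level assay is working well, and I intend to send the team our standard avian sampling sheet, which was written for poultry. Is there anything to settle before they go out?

Poultry protocols usually call for a throat swab, which would miss most of your carriers. Goose mycoplasmas favour the cloaca and reproductive tract, even in birds that are neither farmed nor ill. Rewrite the sheet to specify a sterile synthetic swab, inserted gently 1–2 cm into the vent and rotated against the cloacal lining. Most geese may test positive there, while very few will in the throat. The supporting evidence is slim, so if permitted, sample both sites in some birds and compare the numbers positive at only one.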